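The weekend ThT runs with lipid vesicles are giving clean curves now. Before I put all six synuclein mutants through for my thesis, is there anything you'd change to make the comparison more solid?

I'd run longer, unless you only want initial rates. On unshaken DMPS vesicles at 30 °C, G51D can stay flat for over a week and E46K can pass through false plateaus before both far outshine wild type. Book 600 hours first and record at least 400, with foil seals and 0.01% azide. Your timings may differ, so let the slowest mutant set later run lengths. Report unfinished curves as such, since normalising them to their last reading gives a false half-time.

Put wild type and all six mutants on every plate, in triplicate, and run at least three times with fresh vesicles. Batch variation can rival a mutation's effect, so compare each mutant with its own plate's wild type and count each run as one replicate.

Keep your working conditions, and add:

- Set the gain so wild type plateaus below 1% of full scale, leaving room for late rises.
- Isolate monomer by size exclusion just before each run and recheck its concentration, since trace seeds shorten the lag. Include a second purification if possible.
- Hold the lipid-to-protein ratio and vesicle age constant, and check size by DLS.
- Shuffle positions between runs and fill the edge wells with water.
- Include each protein without lipid, plus vesicles with dye alone.
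- Compare half-times for each rise, and spin down the endpoints to measure the remaining soluble protein, because mutant fibrils can differ in ThT brightness.
- Sample spare wells for CD and TEM every 200 hours, as structure can change while ThT is flat.

If one mutant stands out, a CD titration with vesicles will help show whether it simply binds the membrane differently.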